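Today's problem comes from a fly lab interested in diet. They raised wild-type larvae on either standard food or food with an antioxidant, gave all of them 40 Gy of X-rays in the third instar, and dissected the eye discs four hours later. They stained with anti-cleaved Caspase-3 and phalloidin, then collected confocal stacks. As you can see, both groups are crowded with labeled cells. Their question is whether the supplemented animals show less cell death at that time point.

Before we measure anything, let's ask whether the stain can see the death we care about. When would we worry? We would worry if we were describing undisturbed eye discs. This antibody can leave those almost empty while lighting up damaged ones, so a beautiful positive control tells you little about baseline sensitivity. For that job you would also stain for cleaved Dcp-1 and look just ahead of the furrow. You would have to see for yourself, because labs get conflicting results there, and even a second blank would not prove that nothing dies.

But look at what happened to these larvae. Every one received 40 Gy. We are comparing heavy, induced death in two groups, and Caspase-3 is a good marker for that. So we carry on with the images we have.

First, confirm that the groups were stained together and imaged with the same laser power, gain and section spacing. Have someone code the filenames.

Second, make a maximum projection through a comparable depth of each disc.

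Third, use the phalloidin channel to outline the eye field, leaving out the antenna. Follow the same landmarks each time.

Fourth, pick a threshold that separates labeled cells from background, and use it for every image. Take particular care here, because adjusting it disc by disc could create or erase the diet effect.

Fifth, divide the positive pixels inside each outline by all the pixels inside it. If two discs came from one animal, average them.

Sixth, decode the files and compare the diets, giving the difference and its uncertainty. Food is assigned by vial, so treat independent vials as your replicates.

Finally, say what you measured: the fraction of eye-field area labeled by anti-cleaved Caspase-3 four hours after irradiation. If it is reliably smaller with the supplement, you have evidence of less apoptosis at that time.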